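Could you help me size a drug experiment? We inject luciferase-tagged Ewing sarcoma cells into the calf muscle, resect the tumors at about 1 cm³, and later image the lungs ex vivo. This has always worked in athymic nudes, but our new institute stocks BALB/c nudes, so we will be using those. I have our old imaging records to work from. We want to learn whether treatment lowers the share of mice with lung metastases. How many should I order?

Most people would discount the old imaging rate and add mice. However, changing strain can shrink metastases without evidently making them rarer. In BALB/c nudes, expect almost no luminescent lungs, even though half or more of controls may carry deposits. Score and power on histology from the outset. Fix every lung, however dark, and read evenly spaced H&E sections. Detecting a fall from 60% to 30% takes about 42 evaluable mice per arm. Experience varies between laboratories, so first compare imaging with sections in about ten untreated animals.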